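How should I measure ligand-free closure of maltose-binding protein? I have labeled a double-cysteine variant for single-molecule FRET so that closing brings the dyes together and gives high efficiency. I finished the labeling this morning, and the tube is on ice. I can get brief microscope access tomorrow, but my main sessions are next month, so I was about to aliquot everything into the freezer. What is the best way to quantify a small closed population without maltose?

Keep a working portion out of the freezer, protect it from light, and measure it tomorrow. Dye-labeled EF-Tu can unpredictably develop a population at efficiency 0.9–1 after thawing, even when flash-frozen in 25% glycerol. That observation concerns one protein and dye pair, so yours may be fine, but a similar effect could masquerade as rare closure.

If a fraction f is spurious, a real closed fraction p reads as f + (1 − f)p. For example, an artifact of just 5% would nearly double a true 5%.

Record equilibrated, never-frozen replicates with and without saturating maltose. Next month, preferably label small fresh batches. Begin each session without maltose, and test any thawed backup individually in the same way. Select doubly labeled molecules and compare the fraction above 0.9 with tomorrow's reference. Relabel if it increases by more than the fresh replicates differ, because a cutoff could discard real closed molecules.

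Confirm that maltose still induces closure, and make at least three measurements from two purifications. If thawed samples repeatedly match fresh ones, freezing is reasonable for your protein.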